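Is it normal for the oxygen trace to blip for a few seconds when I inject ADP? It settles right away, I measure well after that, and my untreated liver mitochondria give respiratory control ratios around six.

Yes, that's normal. The injected solution differs a little from the chamber in oxygen content and temperature, and the syringe briefly disturbs the pressure and mixing. If your software plots the rate, it exaggerates the blip because it's taking a derivative.

A respiratory control ratio around six indicates well-coupled liver mitochondria, and you're measuring after the trace settles, so carry on as you are. Just keep the same delay after injection across runs, and make sure your state 3 window ends before the ADP runs out.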